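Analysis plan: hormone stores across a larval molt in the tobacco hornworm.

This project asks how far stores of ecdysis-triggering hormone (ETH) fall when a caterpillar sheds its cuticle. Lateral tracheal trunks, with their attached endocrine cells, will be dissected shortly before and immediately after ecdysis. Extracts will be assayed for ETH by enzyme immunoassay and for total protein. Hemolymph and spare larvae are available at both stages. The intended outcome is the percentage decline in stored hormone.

The primary analysis will be restricted to preparations verified as complete. ETH resides in Inka cells, which sit in tiny glands near the spiracles and can be pulled off during dissection. Losing them removes most of the hormone and almost none of the protein. If this happens more often at one stage, a simple comparison could show nearly total depletion without any secretion.

1. We will map ETH and any proposed reference by whole-mount double immunolabeling. A reference will count as a recovery control only if it occupies the same sites. Total protein does not qualify.

2. Before extraction, we will check every expected gland in a fixed set of segments. This is the main safeguard. Exclusions will rest on anatomy alone and be reported by stage. Amounts will be expressed per trunk, from one side of the body.

3. Within the earlier stage, we will compare complete trunks with trunks deliberately stripped of their glands. If stripping reproduces the stage difference, unscored material cannot demonstrate depletion.

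4. We will calculate 1 − (mean content after / mean content before) from intact preparations. Separate preparations will be stained to establish whether the cells remain attached but emptied.

5. We will test release directly in closely staged hemolymph samples. Immunoreactivity must co-elute with synthetic ETH on HPLC, because nonspecific material inflates titers.

6. We will multiply peak concentration by hemolymph volume, taking 1 nM as 1 pmol/ml, and compare the product with the store. This ignores clearance, so it tests whether the store could supply the peak without establishing the fraction released.

If completeness cannot be verified at either stage, we will report recovered amounts, state that unequal tissue loss could explain the difference, and give no percentage for depletion or release.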